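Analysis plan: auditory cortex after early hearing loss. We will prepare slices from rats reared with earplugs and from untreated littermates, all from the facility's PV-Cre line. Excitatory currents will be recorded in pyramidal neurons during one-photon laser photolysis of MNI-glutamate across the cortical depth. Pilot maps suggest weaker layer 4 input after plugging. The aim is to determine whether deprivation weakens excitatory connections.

The primary outcome will be input per layer during optical suppression of parvalbumin (PV) interneurons. Photolysis recruits these cells early, and they can veto spikes in the excitatory neurons being tested. An ordinary map could therefore show a group difference caused entirely by altered inhibition. Pharmacological GABA-A blockade is excluded because it produces epileptiform activity.

Both groups will receive Cre-dependent eNpHR3.0 virus 2–4 weeks before recording. Inclusion requires expression across the grid and a light intensity that eliminates evoked spikes in labeled cells. Each neuron will contribute two maps, one with 593 nm illumination from −7 to +60 ms relative to each flash and one without.

Site input equals the summed amplitude of EPSCs with onsets at 3–25 ms, minus (spontaneous rate × mean amplitude × 22 ms). Groups will be compared on silenced values, treated as lower bounds. A deficit that disappears under silencing will point toward inhibition.

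Support for this approach is limited and comes from mouse somatosensory cortex, so we will tabulate silenced-to-control ratios by layer and group.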